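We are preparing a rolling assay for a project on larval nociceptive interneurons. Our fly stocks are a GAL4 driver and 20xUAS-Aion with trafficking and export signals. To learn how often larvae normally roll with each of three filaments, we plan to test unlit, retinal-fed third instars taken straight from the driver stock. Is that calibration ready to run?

Calling unlit animals normal can be risky when a silencer is strongly expressed, because a plentiful protein may affect cells without being activated. Your Aion construct, once driven in these interneurons, can lower the baseline in this way, perhaps by leak or overload, and make their contribution look too small.

For that to happen, though, the animals must make the channel. Larvae from the uncrossed driver stock have no Aion transgene, so neither its copy number nor its signals can influence their responses. Go ahead with the calibration as written, and record the fraction that rolls with each filament.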